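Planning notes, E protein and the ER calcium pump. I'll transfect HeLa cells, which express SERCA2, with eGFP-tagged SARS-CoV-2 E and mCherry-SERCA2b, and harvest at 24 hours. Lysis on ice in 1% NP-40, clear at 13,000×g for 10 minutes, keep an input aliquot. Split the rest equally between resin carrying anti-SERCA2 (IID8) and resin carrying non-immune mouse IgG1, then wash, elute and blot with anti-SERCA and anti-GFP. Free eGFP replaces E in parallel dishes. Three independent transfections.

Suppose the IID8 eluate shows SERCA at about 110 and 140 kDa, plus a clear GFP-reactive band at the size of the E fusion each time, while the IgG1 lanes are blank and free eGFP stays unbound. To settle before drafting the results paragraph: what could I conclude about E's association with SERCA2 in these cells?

Co-immunoprecipitation works most simply with soluble proteins, where coming down together implies a shared complex. Both of mine sit in membranes, so I am relying on the detergent to separate mere neighbours. A 13,000×g spin would leave small membrane fragments in suspension, and soluble eGFP cannot control for those. To explain a clear, repeatable band, though, a fair amount of ER would have to survive extraction or be trapped in shared micelles. At ordinary lysate concentrations, 1% NP-40 is in large excess over lipid and dissolves ER well, so I think that is the less likely explanation. The blank IgG1 lanes also argue against E aggregates simply settling with the resin. Blotting for an unrelated, abundant ER membrane protein would be a cheap further check.

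Next I wonder whether E comes down only with the added pump. The bands at 110 and 140 kDa fit endogenous SERCA2 and the mCherry fusion, and IID8 captures both, so I cannot tell which carries E. For the association to be a tag artefact, E would have to bind mCherry, or eGFP would have to pair with it. Free eGFP stays unbound, which argues against the latter, and I have no particular reason to expect the former. Overexpression could increase the amount of complex, but both forms are SERCA2, so this limits the claim without undoing it. A claim specifically about the endogenous pump would need the same pull-down from cells transfected with E alone.

I can therefore conclude that E associates with SERCA2 in these co-transfected cells, as judged by co-immunoprecipitation. I would write: “eGFP-E, but not free eGFP, co-immunoprecipitated with SERCA2 from HeLa cells co-expressing mCherry-SERCA2b in three independent transfections, and was not recovered with control IgG1.” I would not claim direct contact or any effect on pump activity.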